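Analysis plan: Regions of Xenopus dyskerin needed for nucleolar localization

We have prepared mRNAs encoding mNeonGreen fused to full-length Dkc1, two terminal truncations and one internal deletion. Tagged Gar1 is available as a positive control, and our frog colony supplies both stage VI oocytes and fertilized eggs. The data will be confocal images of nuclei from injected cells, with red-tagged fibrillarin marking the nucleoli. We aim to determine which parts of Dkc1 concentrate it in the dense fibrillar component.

A quick oocyte screen could label every construct as defective, including intact Dkc1. Oocyte nucleoli are assembled before injection, and new dyskerin can fail to accumulate even while Gar1 does, probably because the existing complex cores rarely exchange. We will therefore begin in embryos, which keep building complexes and do accumulate tagged dyskerin.

1. We will inject 100–500 pg at the one- or two-cell stage, titrating to the lowest clearly visible dose, and image about a day later, after gastrulation.
2. Enrichment will be nucleolar divided by nucleoplasmic intensity, both background-subtracted, in unwashed nuclei. Values near or below one will count as no enrichment.
3. Deletions will be scored only after full-length Dkc1 and Gar1 both show enrichment. Gar1 alone cannot validate the assay.
4. We will check whether each deletion removes a partner-binding site and mutate those sites separately from disordered regions.

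Evidence for the oocyte failure is limited and qualitative, and slow exchange remains an inference. We can check the failure by expressing our full-length mRNA in oocytes as well.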